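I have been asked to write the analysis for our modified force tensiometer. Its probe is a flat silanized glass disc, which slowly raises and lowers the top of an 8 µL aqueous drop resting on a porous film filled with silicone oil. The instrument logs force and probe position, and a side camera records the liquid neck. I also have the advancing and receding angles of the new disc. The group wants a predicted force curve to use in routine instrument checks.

Most people would start by entering the new disc's angles as fixed limits. But oil can cloak the drop, climb to the disc and form a ridge that pins the contact line. I should be ready for about twice the dry angle range, with no advancing or receding plateaus. Treating the disc as lubricated would be worse, since plain glass need not hold a continuous film.

So I will extract angle and radius separately at each end. I expect the porous film to do nearly all the sliding while the disc responds by changing angle. I will confirm transfer with dyed oil, and cycle a sessile drop's volume on a spare disc before and after oil arrives. A wider range indicates pinning.

Then I will measure the cloaked tension γ by pendant drop and calculate F = −2πγR sin θ + πR²γ(1/R₁ + 1/R₂), using each frame's contact radius, angle and signed curvature radii at the disc. The ridge explanation is indirect and rests on one material combination, so I will compare this with the sensor before adopting it.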